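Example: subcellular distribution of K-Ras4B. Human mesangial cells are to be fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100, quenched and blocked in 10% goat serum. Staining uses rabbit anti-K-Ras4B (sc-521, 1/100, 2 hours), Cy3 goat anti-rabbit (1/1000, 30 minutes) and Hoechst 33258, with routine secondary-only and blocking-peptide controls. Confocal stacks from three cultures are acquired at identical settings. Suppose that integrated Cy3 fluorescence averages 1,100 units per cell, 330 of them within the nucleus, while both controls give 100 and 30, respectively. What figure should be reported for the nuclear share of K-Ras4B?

Subtracting background leaves 300 nuclear units out of 1,000, so 30% of the antibody-dependent fluorescence is nuclear. To call that 30% of K-Ras4B, we need the antibody to be binding essentially nothing else in these fixed cells.

Do the controls establish that? The secondary-only control measures autofluorescence and stray Cy3 antibody. The blocking peptide shows that staining depends on the primary antibody's antigen-binding sites. However, those same sites would bind any cross-reacting protein, and the peptide would abolish that staining too. Both controls could look exactly like this even if none of the signal came from K-Ras4B.

The possible error is large. Endogenous Ras is not abundant, so weak binding to a plentiful protein could rival its signal. K-Ras4B is also held mainly at the plasma membrane by its farnesyl group and polybasic tail, making a large nuclear pool surprising. If 250 of the 300 nuclear units were off-target, the real share would be 50/750, or about 7%. Off-target cytoplasmic staining would distort the denominator as well, and replicate cultures would simply reproduce either error.

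The deciding test is to stain KRAS knockout or well-verified knockdown cells identically and see how much signal disappears from each compartment, ideally supported by fractionation and blotting with a validated antibody.

No nuclear share of K-Ras4B should be reported yet. These data support only the statement that 30% of the background-corrected sc-521 staining is nuclear, with its identity unverified.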